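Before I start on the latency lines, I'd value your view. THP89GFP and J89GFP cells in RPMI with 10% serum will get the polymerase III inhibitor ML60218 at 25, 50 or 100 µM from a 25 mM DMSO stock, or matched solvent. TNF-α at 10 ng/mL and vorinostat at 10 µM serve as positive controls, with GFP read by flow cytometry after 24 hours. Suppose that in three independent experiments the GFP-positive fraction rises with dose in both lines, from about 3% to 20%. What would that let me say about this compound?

Since polymerase III supplies tRNA and 5S rRNA, I first wondered whether toxicity could produce that rise. Selective death alone would have to remove nearly 90% of the GFP-negative cells while sparing every positive one to turn 3% into 20%. Existing tRNAs and ribosomes are long-lived, so that is unlikely within 24 hours, and it would be obvious in your counts. Milder stress at 100 µM is plausible and could activate the LTR, but that would still be real reactivation, with a different mechanism.

The additions themselves could also contribute. Your top dose brings 0.4% DMSO, which can nudge both the LTR and monocytic cells, but the matched solvent accounts for that. Serum binding or precipitation of this hydrophobic compound would mainly lower the free dose and flatten the curve, so treat the concentrations as nominal.

Finally, green signal need not be GFP, because dying cells and accumulated compound can add background. To explain your result, this would have to carry about one cell in six across the gate. I would not expect this compound to fluoresce strongly under 488 nm excitation, and autofluorescence usually gives a dim shift, unlike the bright population you should see with TNF-α. Gating on live single cells and treating parental Jurkat and THP-1 cells at the top dose would cover it cheaply.

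You could say that ML60218 dose-dependently reactivates latent HIV reporter expression in both a T-cell and a monocytic model, raising the positive fraction about sevenfold, or 17 percentage points, in 24 hours. Report viability and the two positive controls alongside it. Attributing the effect to polymerase III would need evidence such as reduced precursor tRNA and a matching knockdown result, and extending it to patients' reservoirs would need primary cells. As a test of whether the compound reverses latency in these lines, the plan is sound.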